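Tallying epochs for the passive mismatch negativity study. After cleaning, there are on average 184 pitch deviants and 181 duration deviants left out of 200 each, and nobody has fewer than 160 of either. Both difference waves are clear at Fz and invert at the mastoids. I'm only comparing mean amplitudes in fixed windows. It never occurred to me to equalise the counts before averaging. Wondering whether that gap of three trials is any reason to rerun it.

No, there is no reason to rerun it. Mean amplitude in a fixed window is not biased by trial count: fewer trials make the estimate slightly noisier, but do not push it in either direction. Equalising matters mainly for peak amplitudes with substantially different counts, because noisier averages produce more extreme peaks.

Noise falls with the square root of the number of trials, so 181 versus 184 amounts to a difference of less than 1%. Even the most lopsided case your numbers allow, 160 versus 200, would differ by only about 12%, still without bias. Equalising would just throw away good data, and the same goes for trimming the standards to match the deviants.

Everyone has retained at least 80% of each deviant type, and clear difference waves at Fz that invert at the mastoids are what you want from a mismatch negativity. Report the mean and range of retained trials for each condition, keep the averages you have, and go ahead with the comparison.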